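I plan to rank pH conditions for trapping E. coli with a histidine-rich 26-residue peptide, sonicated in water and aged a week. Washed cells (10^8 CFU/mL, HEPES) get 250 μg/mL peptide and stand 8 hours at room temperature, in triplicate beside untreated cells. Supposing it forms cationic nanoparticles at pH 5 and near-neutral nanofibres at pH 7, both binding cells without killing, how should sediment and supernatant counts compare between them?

Let's follow what goes into each tube, starting with the HEPES. Its pKa is about 7.5, so it barely buffers at pH 5. If we adjust only the peptide stock and add it to cells in neutral HEPES, the buffer wins, the histidines lose their charge, and we end up comparing two neutral tubes. That could erase the difference, so we need to set and check the pH of the final mixture. MES would hold the acidic arm better.

Next comes the peptide, aged for a week. Could near-neutral fibres settle by themselves and imitate trapping? They could make a visible deposit, but peptide produces no colonies. Free cells sink only a few millimetres in eight hours, and the untreated tubes measure that. A large loss of cells from the supernatant therefore requires them to be carried down, which is the trapping we want. A peptide-only tube matters mainly if we judge by eye.

Now we consider what binding does. We have roughly 2.5 pg of peptide per cell, several times a cell's dry mass. Cationic particles can flocculate bacteria near charge neutrality, but this excess is more likely to coat them and leave them mutually repelling, especially in low-salt buffer. Long, nearly uncharged fibres can bridge many cells and entangle into flocs that settle. Those flocs also affect plating, since a whole clump gives one colony.

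Provided the mixtures really sit at their stated pH, we should expect pH 7 to give fewer cells in the supernatant and more in the sediment, with pH 5 closer to untreated cells. We should rank mainly on supernatant depletion, sampled at a fixed depth against untreated cells at the same pH, and disperse the sediment thoroughly before plating. Any shortfall in total counts would then point to remaining clumps.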